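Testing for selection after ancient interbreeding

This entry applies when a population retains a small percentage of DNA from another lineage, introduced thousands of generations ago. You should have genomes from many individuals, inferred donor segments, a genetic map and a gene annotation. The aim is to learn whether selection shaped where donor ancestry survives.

A quick correlation in small windows can make harmful ancestry look favored. The likely reason is that longer tracts in low-recombination regions are detected more readily, dragging an otherwise positive correlation below zero.

1. Use several callers, each with mean posteriors and multiple thresholds where available, because either choice can change the fine-scale sign.
2. Interpolate ancestry and recombination at equal spacing, and cap extreme rates so that outliers cannot dominate.
3. Decompose each chromosome with maximal overlap Haar wavelets, since ordinary windows mix scales.
4. Correlate the maps' coefficients at every scale to locate reproducible signal. Anticipate poor agreement over tens to hundreds of kilobases and strong agreement only beyond several megabases, however large the sample. These figures rest on limited evidence, so always run this step.
5. Correlate each map's coefficients with those of recombination. In both comparisons, weight chromosomes by length and jackknife them, because neighboring positions are not independent.
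6. Report selection only if it withstands every caller and threshold. Check gene density and distrust negative fine-scale values, because callers can share errors.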